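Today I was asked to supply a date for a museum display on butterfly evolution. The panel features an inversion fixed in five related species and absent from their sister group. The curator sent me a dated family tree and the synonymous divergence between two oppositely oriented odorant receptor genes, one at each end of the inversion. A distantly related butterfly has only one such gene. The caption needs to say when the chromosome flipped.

I will give the curator a range, running from the five carriers' common ancestor back to their split from the sister group. The receptor divergence dates a duplication. Those genes might have sat side by side for ages before an inversion broke between them, which happens too often for me to assume the simpler history. The distant butterfly may just have branched off before they duplicated. Unless breakpoint alignments show signs of a simultaneous origin, such as shared intergenic DNA and truncated genes, I will treat the gene date as a rough maximum.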